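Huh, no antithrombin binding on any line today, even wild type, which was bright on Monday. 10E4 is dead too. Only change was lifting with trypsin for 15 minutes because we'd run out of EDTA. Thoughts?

It's almost certainly the trypsin. It cleaves the proteoglycan core proteins that hold heparan sulfate on the surface, so 15 minutes would remove the binding sites for both antithrombin and 10E4. Your lines are very likely fine, but today's run can't tell you anything about differences between them.

- Replate any spare cells and give them 24 to 48 hours to restore surface HS, or use an untouched flask straight away.
- Lift with 2 to 5 mM EDTA in calcium- and magnesium-free PBS for about 10 minutes at 37°C. A neighbouring lab will probably have 0.5 M stock, and enzyme-free dissociation buffer also works. Wash afterwards and stain on ice.
- If you can't get either, stain the cells while attached and image them, or scrape gently and include a viability dye. I wouldn't substitute TrypLE or Accutase without testing, since both contain proteases.

To confirm it, lift one wild-type well with EDTA and another with trypsin, then stain them side by side. The EDTA sample should look like Monday's. If both are blank, check what the two stains share, particularly the cytometer laser and settings and any common detection reagent, using fluorescent beads or another known positive.

Trypsin is still fine for routine passaging, as long as the last split is a day or two before staining.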